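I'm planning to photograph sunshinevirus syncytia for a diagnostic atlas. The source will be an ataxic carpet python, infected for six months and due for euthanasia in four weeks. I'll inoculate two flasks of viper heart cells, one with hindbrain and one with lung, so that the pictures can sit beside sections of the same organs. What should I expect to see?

You are asking the same tissues to show both disease and infectivity. Those are different properties, and in a prolonged infection the visible changes can remain where nothing will readily grow.

Expect good sections, with brain lesions and probably lung inclusions, but quite possibly no syncytia in either flask. Both organs culture poorly at this stage. Nobody has established why, though the brain injury may be partly immune-mediated.

For your culture photographs, the modest evidence favours swabs, liver and kidney. Take oral-cloacal swabs into buffered saline weekly until euthanasia, freezing some of each. Inoculate one flask with whichever has most virus by qPCR, clarified and filtered at 0.45 µm, adding antibacterials and antifungals. Inoculate the other with clarified, pooled liver and kidney homogenate. Passage weekly, and confirm any syncytia by supernatant qPCR before captioning them.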